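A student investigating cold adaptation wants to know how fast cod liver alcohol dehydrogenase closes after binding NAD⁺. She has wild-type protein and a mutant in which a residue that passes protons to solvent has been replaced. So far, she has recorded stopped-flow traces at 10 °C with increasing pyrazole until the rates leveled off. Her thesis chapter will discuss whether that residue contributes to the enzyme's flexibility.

She should compare chemically distinct traps by tryptophan fluorescence and estimate closure from the fastest one.

Question 1: Why is leveling off insufficient?

Answer: It shows only that pyrazole binding no longer limits the rate. The bound molecule must still deprotonate and form an adduct, at a first-order rate that her mutation could lower. Slow chemistry would then resemble a stiff protein.

Question 2: Which experiment separates these explanations?

Answer: She should mix each protein with NAD⁺ plus pyrazole, trifluoroethanol (deprotonation only) or caprate (already charged), vary both concentrations, and compare limiting quenching rates. Closure that precedes trapping has one set of constants. A big mutant deficit with pyrazole alone therefore reflects trap chemistry, while similar rates throughout support her first assay.

Question 3: What belongs in the thesis?

Answer: She should give closing and reopening constants from a global, numerically integrated fit of the fast trap's traces, with a fluorescence coefficient per species. She should add that the approach is sparsely tested, assumes binding after closure, and may retain some trap limitation. Steady-state dissociation constants offer a check.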